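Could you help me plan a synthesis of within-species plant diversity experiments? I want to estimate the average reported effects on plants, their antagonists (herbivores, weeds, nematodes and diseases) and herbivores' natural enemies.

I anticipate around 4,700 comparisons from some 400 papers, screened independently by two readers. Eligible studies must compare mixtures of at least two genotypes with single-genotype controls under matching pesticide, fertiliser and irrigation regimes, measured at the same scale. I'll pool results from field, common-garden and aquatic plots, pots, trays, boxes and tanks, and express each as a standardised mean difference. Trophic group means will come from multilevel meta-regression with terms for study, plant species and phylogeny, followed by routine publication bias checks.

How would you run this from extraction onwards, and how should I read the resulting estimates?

Your pool mixes containers with open plots, and confinement can alter root competition and pest movement. However, each mixture is compared with controls in the same setting, and your target is the average reported effect. Setting would have to shift effects strongly and differ sharply among trophic groups to create the pattern, so pool as planned and include it as an ordinary moderator.

Extract means, standard deviations and numbers of independent replicates, along with response type, genotype number and setting. Calculate Hedges' g as mixture minus control, aligning signs so that positive means more of that group or its activity. Fit trophic group as a fixed effect, with your random terms plus comparison within study, and model the covariance from shared controls. Report confidence intervals, prediction intervals and study counts, then run a multilevel Egger test based on sample size and leave-one-study-out checks.

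Positive plant and enemy means with a negative antagonist mean would indicate that mixtures are beneficial on average across published experiments. The units are standard deviations, and the prediction intervals show how much an individual experiment could differ.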